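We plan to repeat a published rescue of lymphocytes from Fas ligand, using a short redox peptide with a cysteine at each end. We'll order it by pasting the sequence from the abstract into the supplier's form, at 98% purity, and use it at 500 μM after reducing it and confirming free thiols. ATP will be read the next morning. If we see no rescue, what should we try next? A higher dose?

Oxidized stock is the usual suspect, but your thiol measurement covers that. I would look instead at how the compound gets from the paper to your order: as an abbreviation. Whatever an abbreviation omits, a supplier fills in by default, so two laboratories can use one name for different molecules.

Here the omission is the ends. Papers often print a capped peptide as its bare sequence, while suppliers leave the ends free. A peptide with terminal cysteines can protect lymphocytes when capped yet severely damage them when uncapped, though the threshold and mechanism are unknown. You could take added killing for weak protection, and raising the dose would probably make it worse.

So compare your certificate with the paper's methods first. H- and -OH mean free ends, while Ac- and -NH2 mean caps. Get the peptide and its controls N-acetylated and C-amidated, then titrate the peptide alone from about 10 to 600 μM under your assay conditions. Try rescue only at doses leaving roughly 90% viability or more.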